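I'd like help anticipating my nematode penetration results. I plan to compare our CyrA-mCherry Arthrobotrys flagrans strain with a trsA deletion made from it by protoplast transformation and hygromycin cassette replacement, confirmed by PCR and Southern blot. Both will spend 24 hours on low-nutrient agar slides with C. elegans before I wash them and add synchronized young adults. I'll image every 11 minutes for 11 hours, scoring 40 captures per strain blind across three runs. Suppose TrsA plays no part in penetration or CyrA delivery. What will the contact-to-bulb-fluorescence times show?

I start from what the interval contains: adhesion, penetration of the cuticle, bulb formation and accumulation of enough CyrA-mCherry to see. If TrsA contributes nothing to penetration or delivery, a difference would need some other source.

I wonder first about the transformation, since protoplasting and integration can introduce unintended changes. PCR and the Southern blot address incorrect replacement and extra cassette copies, although they would miss point mutations. To matter, such a mutation, or an effect of the cassette on a neighbouring gene, would have to shift penetration or reporter brightness appreciably while leaving a fungus that still grows and traps. That is possible but unlikely, and hygromycin resistance itself gives me no reason to expect a delay. Because the deletion was made from the reporter strain, both also share the same reporter insertion. I would reserve complementation for an unexpected difference.

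Then I consider the 11-minute sampling. It blurs both contact and first fluorescence by up to a frame, but does so equally in both strains. It could hide a shift of a few minutes, but would not manufacture one. Eleven hours should cover most penetrations, and I would treat late captures without a visible bulb as censored.

So I expect the two strains to show broadly overlapping contact-to-bulb-fluorescence times, with similar medians and no reproducible delay in the deletion. Individual captures will probably vary by several frames, and small differences between strains may change direction from run to run.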